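Dear colleague,

When does an experiment really begin? C57BL/6J mice that watch others receive tones and shocks acquire that fear more readily themselves. House them alone from a day before watching, however, and their later learning weakens, for reasons still unknown.

Or consider cereal leaves, frozen and thawed to rank plant hardiness. Those picked in late winter predict survival better than freshly hardened ones, possibly because weeks of frost prepare their membranes. In both examples, earlier experience reaches into the measurement. Now to your plan.

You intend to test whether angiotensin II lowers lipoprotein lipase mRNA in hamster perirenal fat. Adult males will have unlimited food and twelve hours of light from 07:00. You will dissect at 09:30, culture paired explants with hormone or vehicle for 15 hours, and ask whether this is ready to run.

Your explants also have a past. The hamster's morning is their counterpart to housing or winter weather, and I suspect it could leave them unresponsive. You might then announce a species difference that was really one of scheduling.

My reason is some limited evidence from male rats, where feeding alone doesn't secure suppression. It appears in fat taken 6 or 12 hours after lights-on, but not at lights-on or mid-dark, probably tracking the relay protein phospholipase C β4. Mid-morning is untested, and hamsters may have another window. Please pilot 07:00 against 13:00 with food continuously available, compare the paired treatment effects, and make 13:00 your provisional collection time.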